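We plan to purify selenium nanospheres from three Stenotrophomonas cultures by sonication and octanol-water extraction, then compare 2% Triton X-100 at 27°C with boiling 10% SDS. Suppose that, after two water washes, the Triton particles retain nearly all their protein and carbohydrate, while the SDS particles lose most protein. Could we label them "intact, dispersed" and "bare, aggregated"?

Those labels infer how particles behave from how much coating remains. The two can come apart, probably because some molecules contribute far more to stability than others.

Your assays also omit lipid, a major part of this cap. You could end up using the most clumped sample as your dispersed reference, and calling coated particles bare.

You could conclude only that SDS removed more protein. Triton can remove less cap and still cause more aggregation. After SDS, diameter may stay similar or increase with cap loss, even in the same strain, for reasons unknown. Labs report mixed outcomes, so check both samples against untreated portions. Add a lipid assay, using 2:1 chloroform:methanol extraction and sulfo-phospho-vanillin at 540 nm. Then establish aggregation separately, from diameter, polydispersity and several electron microscope fields.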